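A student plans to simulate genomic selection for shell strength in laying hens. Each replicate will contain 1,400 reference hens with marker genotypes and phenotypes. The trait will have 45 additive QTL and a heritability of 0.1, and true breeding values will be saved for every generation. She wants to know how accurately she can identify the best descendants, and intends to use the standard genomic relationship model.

Each phenotype arises by summing allele effects at 45 loci and adding noise that makes up nine tenths of the variance. A few loci thus carry all the signal.

**1. Does additivity make GBLUP the best choice?**

No. In simulated pigs, a tuned random forest is more accurate for additive traits with about 50 QTL, especially with 1,000–2,000 reference animals and heritability around 0.1. Her hens are similar enough that she should include one.

**2. Would that advice hold with many more loci?**

No. The forest's lead is lost by 100 QTL, and GBLUP is the right choice for thousands. Forest accuracy declines as loci multiply, whereas GBLUP's stays nearly level.

**3. How should she choose for her hens?**

She should tune the forest on its own replicate, train both models on the same remaining replicates, and correlate predictions with the descendants' true values. She then averages the within-replicate accuracy differences and calculates their standard error. If the forest is ahead by more than sampling error, she selects with it. If not, she selects with GBLUP.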